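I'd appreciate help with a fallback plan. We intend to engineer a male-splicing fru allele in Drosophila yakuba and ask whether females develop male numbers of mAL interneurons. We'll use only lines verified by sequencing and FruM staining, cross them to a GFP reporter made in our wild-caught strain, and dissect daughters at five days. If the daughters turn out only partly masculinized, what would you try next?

A faulty edit would be most people's first guess, but you'll already have confirmed both the sequence and the protein.

Notice, though, that all your verification concerns one of two homologs. An allele that works as designed may still have different effects with different partners. If it's tested against only one, a limitation of that combination is easily read as a limitation of the gene.

Your daughters will inherit an untouched fru allele from the wild strain. The equivalent melanogaster females, fru^M/+, form an incomplete set of male Tk-GAL4 neurons, while fru^M over the fru^4-40 deficiency gives the full set. Each has one FruM-producing copy, and what separates them is still an open question. The evidence covers one cell class in another species, so it's only a reason to check yours. But if it carries over, you'd underestimate FruM's role and might announce an evolutionary difference that doesn't exist.

I would keep the edit and change its partner. Obtain or make a yakuba deficiency comparable to fru^4-40, and start breeding it into the reporter strain now. Don't economize by using a recombinase knock-in as both label and null, since melanogaster's fru^FLP is merely hypomorphic. Compare edit-over-deficiency and edit-over-wild-type females as distinct groups, with unedited females and with wild-type, deficiency-heterozygous and edit-over-deficiency males. Count cells per hemibrain, however faint, and trace their main projections. A return to male numbers over the deficiency would point to the allele pairing. If the shortfall persists in those females, go on to test doublesex.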